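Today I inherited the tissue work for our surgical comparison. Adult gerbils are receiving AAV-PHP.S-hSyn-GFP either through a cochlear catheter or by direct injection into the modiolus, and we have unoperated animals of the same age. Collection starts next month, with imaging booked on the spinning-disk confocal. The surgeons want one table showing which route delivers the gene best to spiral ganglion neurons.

The routine would be to score green neurons in thin mid-modiolar cryosections and trust hSyn for specificity. But this vector can also label a large share of surviving inner hair cells, even in adults, and that plane crosses their row, leaving very few to inspect. I could rank the routes without noticing a second expressing population.

The cut therefore matters most. I want 220 µm vibratome slices perpendicular to the modiolus, one per turn, each holding a run of hair cells and the neurons supplying it.

To get there, I will fix both ears in 3.7% formaldehyde for an hour, give them seven days in 0.12 M EDTA, and cut at 0.02 mm/s with 0.6 mm amplitude. Blocking takes two hours in 16% goat serum with 0.6% Triton. Primaries stay on for 72 hours at 4°C: chicken anti-GFP at 1:500, guinea pig anti-parvalbumin at 1:200 for neurons, and rabbit anti-calretinin at 1:500 for hair cells. Some neurons carry calretinin, so I must use position too. Then come 48 hours of secondaries, followed by clearing and mounting in FOCM.

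At 40×, I will take 30 µm stacks, stepping 1 µm through the ganglion and 3 µm through the row. I need total and positive neurons per volume, and total and positive hair cells per 100 µm. A hair cell qualifies if it exceeds mean non-neural background by more than two standard deviations.

A catheter can destroy most inner hair cells, so percentages alone could mislead the surgeons. For each cell type, my table gets survival (total density/unoperated density), transduction (positive density/total density) and yield (positive density/unoperated density).

My expectations rest on limited gerbil evidence at one titre, so our own counts must decide the ranking. I cannot comment on glia or outer hair cells without further markers.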